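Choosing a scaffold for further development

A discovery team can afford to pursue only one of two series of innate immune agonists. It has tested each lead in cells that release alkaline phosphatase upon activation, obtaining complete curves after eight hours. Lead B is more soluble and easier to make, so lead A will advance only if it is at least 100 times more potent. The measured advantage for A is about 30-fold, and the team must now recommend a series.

The recommendation depends on whether that advantage persists at other exposure times. With an accumulating reporter, a slower agonist may gain apparent potency long after a faster one has stabilized. The ratio can move tenfold or more, easily enough to cross this team's threshold. Evidence for such magnitudes is limited, so each pair must be measured directly.

Obtain matched curves at 8 and 24 hours, covering both plateaus and leaving room for a 100-fold shift. Compute R = EC50_B/EC50_A at each time, and test across independent experiments whether log[R(24)/R(8)] departs from zero. If so, extend the time course to look for a plateau. Compare onset as well, using an upstream phosphorylation marker normalized to a loading control, with each lead at its EC80 from a specified time. A delay alone does not identify a mechanism.

If R remains below 100 throughout, the rule favors B for that window. If R crosses 100, report the ratios with their times and decide which exposure duration suits the intended use. Check other analogues before attributing either lead's timing to its whole series.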